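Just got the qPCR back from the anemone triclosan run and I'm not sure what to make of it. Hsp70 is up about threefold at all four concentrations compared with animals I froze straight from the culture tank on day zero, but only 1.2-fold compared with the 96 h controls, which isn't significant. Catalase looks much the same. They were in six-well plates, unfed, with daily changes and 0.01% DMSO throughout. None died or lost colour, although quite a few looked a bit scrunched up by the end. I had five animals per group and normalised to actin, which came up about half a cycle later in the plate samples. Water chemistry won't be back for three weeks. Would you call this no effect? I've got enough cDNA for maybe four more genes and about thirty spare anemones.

I'd call it inconclusive. You detected no triclosan effect against the proper controls, but your numbers imply that those controls rose about 2.5-fold themselves. That background stress could hide a response, and five animals per group can easily miss a small one. Report the 1.2-fold change with its confidence interval.

There are three likely contributors:

1. Life in the plates is my first suspect, since small volumes, daily handling, different light and fasting could explain both the expression and the scrunching. Try glass dishes with 50 to 100 mL, tank-matched light and several days of acclimation. Glass also reduces triclosan loss to plastic.
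2. The DMSO could contribute. It is usually tolerated at 0.01%, but you have no solvent-free plate group to show that. If it matters, reduce it to 0.001 to 0.002%.
3. Actin may have fallen. With equal RNA input, half a cycle inflates your ratios about 1.4-fold, which would leave a control rise nearer 1.8-fold.

I'd spend the cDNA on two more reference genes first, such as RPL11 and EF1 alpha, and renormalise to the stable ones. Save the rest until the chemistry arrives, because a flat response could also mean that much of the triclosan was lost to plastic or light.

Meanwhile, use 25 spare anemones in five groups of five: culture tank, plates with and without DMSO, and glass with and without DMSO. Leave all unfed, photograph them daily, check salinity, and freeze them together at 96 hours, at the same time of day as before. Freeze the last five at the start to reveal any fasting effect. A rise in both plate groups points to housing, while a rise in both DMSO groups points to solvent.

Then repeat the exposure under the quietest conditions, with eight to ten animals per group and a brief heat shock as a positive control. If heat raises Hsp70, measured exposure holds and triclosan still does nothing, you can report no effect on these markers over that range.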